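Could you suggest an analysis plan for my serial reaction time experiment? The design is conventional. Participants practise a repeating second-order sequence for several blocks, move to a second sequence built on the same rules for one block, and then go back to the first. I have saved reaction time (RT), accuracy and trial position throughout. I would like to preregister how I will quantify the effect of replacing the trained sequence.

Build the plan around cycles, meaning single passes through the sequence. Participants start adapting to a repeating replacement within two or three cycles, and take roughly as long to settle back into the original. The customary contrast of whole blocks thus compares a transfer RT that has already fallen with a baseline that may be raised. It probably understates the disruption.

I would register the following.

1. **Define the windows.** The early one covers two cycles' worth of trials, starting at trial 3 because second-order prediction needs two preceding targets. The late one covers the block's last two cycles.
2. **Show the time course.** Calculate each participant's median correct RT in every cycle of the last training, transfer and return blocks, and graph the group curve.
3. **Make initial cost primary.** Subtract the median for the final training cycles from the early transfer median. Where breaks produce unusually fast or slow starts during training, substitute the last training block's early window.
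4. **Measure adaptation.** Subtract late from early transfer RT, then remove the corresponding difference in the last training block, which represents ordinary drift.
5. **Treat recovery as its own outcome.** Follow the return cycles back towards baseline, and exclude the first three from any drift correction.
6. **Include the whole-block cost.** Given comparable baselines, the gap between it and the initial cost estimates the dilution. State that you will favour it if the transfer curve is flat, since it uses more trials.
7. **Check split-half reliability** before analysing individual differences.

Acknowledge that the timing comes from limited gaze data in young adults, so your curve must show whether it suits your task. Random transfer blocks were not tested. Also, initial cost can include general slowing after a change, and adaptation may reflect giving up old expectations without acquiring new ones. Distinguishing these requires recording predictions, for instance where people last look before each target.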